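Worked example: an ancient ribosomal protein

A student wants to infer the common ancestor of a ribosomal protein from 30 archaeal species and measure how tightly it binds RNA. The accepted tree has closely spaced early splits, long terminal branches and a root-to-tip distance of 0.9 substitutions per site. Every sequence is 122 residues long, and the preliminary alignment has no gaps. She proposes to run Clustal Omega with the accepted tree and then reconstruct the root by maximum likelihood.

Data like these arise when a protein must fit tightly into a larger assembly. Amino acids are replaced over long periods, while selection removes most variants that add or delete residues. The family becomes divergent, yet its positions stay in register.

Deep, rapidly branching families become difficult when they also accumulate indels, at rates nearing 0.05 per substitution. An aligner must then place many gaps, and misplaced ones can lengthen the ancestor. In that setting a correct guide tree can worsen root estimates from Clustal Omega or PAGAN, and one would favor MAFFT L-INS-i, checked against tree-guided PRANK.

Here, however, the sequences have identical lengths and align without gaps. There is essentially no gap placement for programs to disagree about, so the student's proposal is sound.

She should align as planned, retain all columns, and carry out marginal reconstruction on the accepted tree. At each site she takes the residue with the highest posterior probability, noting plausible alternatives. Some sites will remain ambiguous because of repeated substitutions, which a different aligner would not resolve.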